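An intervention aimed at a whole population usually misses some members, whose continued activity conceals its consequences.

Consider a genetic switch that kills the enzyme-secreting cells of the zebrafish pancreas when a drug is added. In rapidly growing larvae it leaves survivors, probably immature cells that acquire the switch only after the drug is gone. They multiply early and can obscure the slow recovery that follows complete loss. The organ's response then partly reflects cells that were never affected.

**Worked case**

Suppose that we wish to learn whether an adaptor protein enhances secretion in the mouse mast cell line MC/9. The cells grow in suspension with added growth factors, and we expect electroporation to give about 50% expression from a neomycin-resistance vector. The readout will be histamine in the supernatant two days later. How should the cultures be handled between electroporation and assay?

Again, a collective response is being credited to a treatment that many cells escape. The well corresponds to the pancreas, and untransfected cells to the survivors. They need not multiply to cause trouble, since their ordinary secretion will roughly halve the apparent enhancement. A useful adaptor might be discarded.

In the fish, the remedy is to treat later, but a cell without plasmid gains nothing from waiting. A better lead comes from electroporated RBL-2H3 cells, where 0.6 mg/ml G418 between 24 and 48 hours can enrich transfectants from half to nearly 90%, well short of the week or more needed for stable lines.

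Why it acts so quickly is unknown, so MC/9 needs a pilot. Electroporate an EGFP resistance plasmid, try several doses around that value over the same interval, and count green live cells with and without drug. Adopt a dose only if it enriches while preserving stimulated release and low spontaneous release. Apply it equally to construct and empty vector, then assay matched numbers of washed, viable cells.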